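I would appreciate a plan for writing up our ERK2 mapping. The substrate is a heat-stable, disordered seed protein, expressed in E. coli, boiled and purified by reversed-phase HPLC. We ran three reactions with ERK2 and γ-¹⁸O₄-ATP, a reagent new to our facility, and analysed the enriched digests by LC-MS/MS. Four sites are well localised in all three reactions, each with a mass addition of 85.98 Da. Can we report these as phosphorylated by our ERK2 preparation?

Phosphosite identifications arise when the instrument detects a peptide with added mass and its fragments locate the addition. Ordinary phosphate adds 79.97 Da whatever its origin. That causes trouble with bacterially expressed substrates, which can give intermittent sites without added kinase. Laboratories differ in how much they see, so anyone using ordinary ATP should check with replicated substrate-plus-ATP controls.

Your sites carry 85.98 Da, however. The extra 6 Da comes from three heavy oxygens transferred from your labelled ATP, so these phosphates were added during the incubation. Neither the host nor earlier unlabelled samples could have supplied them, and boiling followed by HPLC makes an active contaminating kinase in the substrate implausible.

You can therefore proceed with the usual write-up. Apply your normal false discovery rate and localisation thresholds, tabulate the four sites with their detection in each replicate, and show annotated spectra with the heavy mass shift. Describe them as in vitro targets of your ERK2 preparation. Include sequence coverage, since unobserved regions could hold further sites, and leave claims about site preference until you have measured occupancy.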